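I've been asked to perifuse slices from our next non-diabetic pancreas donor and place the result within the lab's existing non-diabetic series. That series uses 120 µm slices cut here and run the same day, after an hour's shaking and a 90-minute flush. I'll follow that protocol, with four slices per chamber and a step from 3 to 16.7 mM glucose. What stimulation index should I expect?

These cells will be tested within hours of meeting a blade, and freshly handled cells often fall short of their ordinary performance. Pancreatic slices do give lower indices on cutting day than after a day's recovery, probably because of stress. Set against rested or cultured slices, mine would make the donor look poor.

For that error to arise, though, the two sides must differ in recovery, or I must claim to have measured full capacity. I'm only placing one same-day result among other same-day results, all prepared alike. Resting my slices would introduce a mismatch.

I expect an index somewhere within the series' spread, which will be broad because donors vary widely. I'll run on the day of cutting and calculate the index in the usual way.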